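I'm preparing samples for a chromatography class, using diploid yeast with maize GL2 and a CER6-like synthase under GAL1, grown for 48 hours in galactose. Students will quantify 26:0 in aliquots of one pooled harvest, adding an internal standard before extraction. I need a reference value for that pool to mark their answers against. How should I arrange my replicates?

Uneven recovery would be most people's concern, but adding the internal standard before extraction allows for it.

What catches my eye is the single growth protocol, since a profile obtained one way needn't show the full reach of the enzymes. With maize pairs, galactose induction can leave chains at 28:0, whereas constitutive GPD expression for 72 hours in glucose yields 30:0. The difference is unexplained, and anyone asking whether GL2 extends chains should begin with the latter in a wild-type diploid.

Your cells may well stop short too. But you need the 26:0 content of the very material the students will receive, and what another culture might have made cannot change that number. Keep the galactose protocol. Mix the pool thoroughly, freeze equal aliquots, and take about six from across the dispensing order. Extract each independently by the class method, then use their mean as the reference and their spread to guide your marking tolerance.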